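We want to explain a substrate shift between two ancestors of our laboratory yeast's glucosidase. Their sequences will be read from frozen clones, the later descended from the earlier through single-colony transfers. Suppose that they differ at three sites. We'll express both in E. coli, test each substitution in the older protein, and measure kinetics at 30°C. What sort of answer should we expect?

Best answer: Expect a historical one. Your design resembles those in which several checks rest on one assumption and can fail together, much as clearing, death staining and colony counts all miss a yeast that responds to a toxin only by changing shape.

With ancestral proteins, that assumption is usually timing. Reconstruction from few descendants can merge later, independent gains into one ancient substitution, which still passes mutagenesis. But this requires inferred ancestors. You're reading yours directly from one line of descent, so all three changes occurred between those clones.

Make the three single mutants and assay them beside both ancestors. If one reproduces the shift, credit it. If none does, test the pairs, since the changes may act together.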